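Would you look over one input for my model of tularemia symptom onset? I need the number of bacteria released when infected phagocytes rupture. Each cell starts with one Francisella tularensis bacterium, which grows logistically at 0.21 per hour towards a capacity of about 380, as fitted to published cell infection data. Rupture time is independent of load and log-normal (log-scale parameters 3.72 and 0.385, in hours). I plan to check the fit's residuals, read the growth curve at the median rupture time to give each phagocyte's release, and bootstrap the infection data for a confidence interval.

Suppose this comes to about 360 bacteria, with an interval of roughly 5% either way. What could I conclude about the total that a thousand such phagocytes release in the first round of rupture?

The median rupture time, about 41 hours, falls on the shoulder of your growth curve. Cells rupturing later can gain only about 20 more bacteria, while early ones can fall hundreds short. A total depends on the mean release, and 360 is the median.

Are there enough early ruptures to matter? The load reaches half capacity at about 28 hours, and roughly 16% of cells rupture before then. At the 5th, 25th, 75th and 95th percentiles of rupture time, I get about 80, 260, 378 and 380 bacteria. Averaging across the distribution gives roughly 300 per cell.

So a thousand phagocytes would release roughly 300,000 bacteria, and 360,000 would be nearly 20% too high, well beyond your 5% interval. The bootstrap only measures uncertainty in the median cell's release, and good residuals won't reveal the bias either. Integrate the growth curve over the log-normal rupture density, multiply by a thousand, and repeat that within each bootstrap replicate to get the interval you need.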